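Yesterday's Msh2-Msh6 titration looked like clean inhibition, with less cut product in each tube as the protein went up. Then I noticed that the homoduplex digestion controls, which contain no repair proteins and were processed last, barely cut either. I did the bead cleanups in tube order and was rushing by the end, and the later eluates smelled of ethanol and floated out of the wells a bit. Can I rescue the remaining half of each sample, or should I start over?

You can very likely rescue them. The smell, the floating samples and the failed protein-free controls all point to ethanol carryover inhibiting the digest, and ethanol doesn't harm the DNA. Because cleanup order tracked protein concentration, yesterday's trend can't be read as inhibition.

Assuming the remaining halves are undigested eluates, leave them open at 37 to 50°C for 15 to 30 minutes, or use a SpeedVac briefly, then bring them to equal volumes with water. Treat every tube alike, including the early ones. Test a little of the last homoduplex control first, alongside DNA that never saw the beads, and digest the rest once both cut completely.

If only the untouched DNA cuts, repeat the cleanup with 1.8 volumes of beads and two fresh 80% ethanol washes. After the last wash, spin briefly, return to the magnet, remove the final drop with a fine tip and dry until the pellet loses its shine. If neither cuts, replace the enzyme and buffer.

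Quantify cut product as a fraction of each lane, since recovery will vary. A trend that disappears was the cleanup, while one that survives with fully cut controls deserves a fresh repeat, with tubes processed in shuffled order and storage buffer equalized. Otherwise, you only need to start over if too little DNA remains or the controls still won't cut.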